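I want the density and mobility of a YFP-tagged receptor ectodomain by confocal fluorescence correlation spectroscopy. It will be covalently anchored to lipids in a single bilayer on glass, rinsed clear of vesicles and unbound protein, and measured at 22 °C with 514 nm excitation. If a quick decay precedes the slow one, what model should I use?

Your focus is far deeper than the bilayer, so anything fluorescent nearby would be counted with it, much as compounds clinging to the brain pigment neuromelanin get assigned to its NMR spectrum. In cells, receptors on internal membranes cross the focus and give a decay near 1 ms that passes for blinking. There you need an added 3D diffusion term, tested by changing the observation volume.

That error requires labelled material outside the membrane, and you have only glass below and clean buffer above. Use the ordinary model of 2D diffusion multiplied by photophysics. With your calibrated focal radius w₀, get mobility from D = w₀²/(4τD) and density from N/(πw₀²).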